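Neurofilament-M staining is meant to count ganglion cells in the retina. In the early chick embryo, though, precursors of the other neuronal classes briefly make the protein too. The count comes out high, and a general change in neuron production can pass for a change in one cell type.

The 12-kb Crx-Cre driver, used to delete genes in mouse photoreceptors, also acts in pigment epithelium and brain. With an essential gene, retinal layering and growth suffer, probably from those extra deletions. Both tools reach more cell types than their reputations suggest.

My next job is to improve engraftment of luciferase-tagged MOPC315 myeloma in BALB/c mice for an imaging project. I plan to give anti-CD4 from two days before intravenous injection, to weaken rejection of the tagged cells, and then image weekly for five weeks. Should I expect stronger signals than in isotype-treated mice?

I am relying on one identity marker to separate what I remove from what I keep, and such markers often cross lineage boundaries. T cells are my intended target, like the ganglion cells and photoreceptors. The graft could be my pigment epithelium, damaged alongside them. Signals might then stay level or fall even with rejection relieved, and I would wrongly decide that immunity was no obstacle.

So I can't count on brighter mice. Depleting antibodies can hit tumors, and MOPC315 is reported to express CD4 and grow less under anti-CD4. Direct action is probable, but its size is unknown. I'll stain the tagged stock with my depleting clone, using Fc block, a viability dye, an isotype and splenocytes, then check tumor recovered from untreated mice. If the myeloma is positive, I'll drop the antibody and test engraftment in hosts genetically lacking CD4 T cells.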